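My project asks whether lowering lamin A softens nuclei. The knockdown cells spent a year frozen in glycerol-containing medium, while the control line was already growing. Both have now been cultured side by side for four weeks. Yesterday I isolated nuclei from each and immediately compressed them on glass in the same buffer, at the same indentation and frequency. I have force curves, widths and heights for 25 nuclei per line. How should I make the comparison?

Compare the two groups directly. Storage becomes a concern when nuclei are isolated first and then held at −80 °C in 70% glycerol. They can remain markedly smaller after dilution, which may raise their apparent modulus relative to fresh controls. Your freezer held intact cells, and those have since been dividing for four weeks. Both sets of nuclei were freshly isolated, so you need neither a size correction nor a frozen control.

1. For each nucleus, take R as half the mean of its long and short optical axes, and h as its measured height.
2. Calculate the adhesive contact radius as √(R(2R − h)).
3. Fit each curve with a two-plate contact model that includes adhesion, using the same indentation range throughout.
4. Plot apparent modulus against R for both lines. Smaller nuclei tend to appear stiffer, so look at whether the groups differ where their sizes overlap.
5. Repeat with independent isolations, and report the difference with its uncertainty across preparations.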